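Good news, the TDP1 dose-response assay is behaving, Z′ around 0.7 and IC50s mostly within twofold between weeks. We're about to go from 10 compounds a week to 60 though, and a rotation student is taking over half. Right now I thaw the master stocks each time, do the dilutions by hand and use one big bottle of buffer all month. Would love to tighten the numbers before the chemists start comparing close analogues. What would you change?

Your assay is in good shape, and twofold between weeks is normal. The first thing I'd change is the repeated thawing, because DMSO takes up water and compounds gradually precipitate or degrade. Split the masters into single-use aliquots, and do the same for enzyme and substrate.

For 60 compounds, make ten-point, threefold dilutions in DMSO with a multichannel, changing tips each step and keeping final DMSO constant. An acoustic or digital dispenser is better still if you can borrow one. Keep the buffer as a filtered concentrate, adding any DTT, BSA and detergent on the day.

Put a full curve of one reference inhibitor on every plate and chart its IC50. Repeat plates where it strays more than twofold from the running geometric mean or Z′ falls below 0.5. Before handing over, write down the timings and fitting rules, then have the student and yourself independently test the same ten compounds to catch any consistent offset.

Run close analogues side by side on three separate days, with fresh dilutions, and report geometric means with confidence intervals. Tell the chemists that differences under about threefold in single runs may be noise, and ask for enough solid to weigh accurately, since replicates can't correct a wrong stock concentration.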